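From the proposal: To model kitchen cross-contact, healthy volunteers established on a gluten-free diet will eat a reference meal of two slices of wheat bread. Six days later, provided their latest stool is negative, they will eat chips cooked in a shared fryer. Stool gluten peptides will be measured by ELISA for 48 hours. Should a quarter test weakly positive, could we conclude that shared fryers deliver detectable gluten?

Reviewer's comment: The inference rests on a sequence of negative, exposure, positive, in subjects who recently had far more of the same substance. Where excretion is discontinuous, that sequence can arise with no second exposure at all. The bread provides several grams of gluten, and sampling falls six to eight days after it, so the fryer could be blamed even if it contributed nothing.

With capsules, gram doses can produce renewed positives a week or more later, after days of negative stools, possibly because gluten is retained or unevenly dispersed. These are about as weak as positives from a fresh trace dose. The frequency is uncertain, and bread may behave differently, but carryover could plausibly explain much of your quarter. The result would be indeterminate, and because everyone's windows overlap, the design cannot isolate the chips.

Serve the chips first and move the bread to the end. If the order must stay, wait about two weeks, itself an unproven margin, and still require negative stools. Then randomise half the volunteers to chips from a dedicated gluten-free fryer, sample everyone alike, and credit the shared fryer only with the excess over that group.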